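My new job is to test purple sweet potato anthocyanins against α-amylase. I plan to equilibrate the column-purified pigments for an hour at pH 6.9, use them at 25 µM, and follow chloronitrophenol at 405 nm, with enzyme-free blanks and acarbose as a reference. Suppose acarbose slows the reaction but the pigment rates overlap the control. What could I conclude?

An unresponsive enzyme would be the usual suspect, but the acarbose result would dispose of that.

I would still be assuming that a given amount of product looks the same with and without plant material around it. If a sample amplifies the signal while slowing the reaction, the two effects can cancel. My blanks would miss this because they lack product, and my acarbose wells because they lack the sample.

Black carrot anthocyanins, even HPLC-purified ones, can raise apparent chloronitrophenol release enough to hide modest inhibition. Enhancement by co-purified compounds is one possible reason. For sweet potato this is only a suspicion: labs disagree, and inhibition by purified blackcurrant anthocyanins shows up readily at 405 nm. Still, I could end up writing off an active preparation.

I would record the overlap as inconclusive and get a non-optical rate before assigning any potency. In the calorimeter, I would inject enzyme once, to about 5 nM, into about 1 mM substrate at 37 °C, with no pigment, 100 µM pigment or 25 µM pigment. Inhibition should give a lower, longer power trace of similar total area. If I see that at 25 µM, I will rank by calorimetry. If I see it only at 100 µM, dose alone could explain the difference.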